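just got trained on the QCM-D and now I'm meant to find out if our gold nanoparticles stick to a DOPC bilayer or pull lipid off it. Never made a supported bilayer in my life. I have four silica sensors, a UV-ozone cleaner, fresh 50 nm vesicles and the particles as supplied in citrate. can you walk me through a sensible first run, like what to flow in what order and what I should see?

Make the bilayer first. Clean sensors in 2% SDS, rinse, dry and UV-ozone for 15 minutes. Flow degassed solutions at 100 µL/min and 25 °C.

- Establish a baseline in 10 mM HEPES, 150 mM NaCl, pH 7.4.
- Add 0.1 mg/mL vesicles. Normalised frequency should dip, then settle near −25 Hz, with dissipation below 0.5 × 10⁻⁶. If it stays low, retry with 2 mM calcium.
- Rinse with buffer, then take a new baseline in matching citrate, since salt aggregates gold.
- Flow particles for 30 minutes, then rinse with citrate.

Against the citrate baseline, a lasting frequency drop means sticking, while a rise suggests lipid removal. Both can occur together, so watch dissipation too. Give a second bilayer citrate alone as your control.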